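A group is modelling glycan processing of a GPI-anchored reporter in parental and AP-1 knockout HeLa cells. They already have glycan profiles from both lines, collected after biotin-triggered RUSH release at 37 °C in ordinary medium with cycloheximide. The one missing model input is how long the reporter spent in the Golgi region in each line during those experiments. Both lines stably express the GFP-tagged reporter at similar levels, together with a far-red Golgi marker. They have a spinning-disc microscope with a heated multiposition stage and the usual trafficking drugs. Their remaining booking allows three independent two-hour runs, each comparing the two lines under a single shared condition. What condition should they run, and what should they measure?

The glycan profiles already exist, and the missing number belongs to the conditions that produced them. Those cells released the reporter with biotin at 37 °C, in ordinary medium containing cycloheximide. Anything we change for imaging could give us a precise time for a different journey.

Consider the tempting improvements. A 20 °C block would sharpen the wave, but it would also hold cargo in the Golgi. Nocodazole would separate the stacks, but reorganise transport, perhaps unequally in the two lines. An endocytosis inhibitor might reduce returning reporter, but it could also disturb export. With only three runs, none justifies giving up a matched replicate.

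Next, consider how the lines themselves could mislead us. Expression is similar, so unequal loading is unlikely, and cycloheximide limits new reporter in both. The knockout may have a differently shaped Golgi, but following the marker through the whole cell handles that. Nearby endosomes may contribute signal, which limits claims about cisternae, although the requested input is time in the Golgi region.

Arrival matters more. Slower ER exit would prolong the Golgi signal even if each molecule crossed at normal speed, so peak time or decay alone could mislead. We need the whole rise and fall. The area under the curve of the fraction of reporter in the Golgi, divided by the fraction released, gives mean residence time regardless of staggered arrival.

I would use all three runs for the original condition, with biotin and cycloheximide at 37 °C and no additional drugs. Image both lines side by side, taking stacks every two minutes from before release, and measure GFP within the Golgi mask relative to total cellular GFP, subtracting background and the ER contribution. Integrate over the original chase, treating each run as one replicate. Check that the signal clears, and report a lower bound if imaging ends too early. I am confident in this choice.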